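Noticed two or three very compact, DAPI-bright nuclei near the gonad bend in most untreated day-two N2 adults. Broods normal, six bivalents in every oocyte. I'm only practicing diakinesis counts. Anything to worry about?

No, those are almost certainly germ cells undergoing normal apoptosis. Roughly half of developing female germ cells die this way, in late pachytene near the bend, and their chromatin condenses into bright, compact bodies before the sheath cells clear them. Two or three per arm is ordinary for day-two N2 adults, and your normal broods and six bivalents fit a healthy germline.

Leave them out of your counts and carry on scoring the last two or three oocytes before the spermatheca. Step through the whole nucleus in z, since overlapping bivalents can make six look like five in a projection.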